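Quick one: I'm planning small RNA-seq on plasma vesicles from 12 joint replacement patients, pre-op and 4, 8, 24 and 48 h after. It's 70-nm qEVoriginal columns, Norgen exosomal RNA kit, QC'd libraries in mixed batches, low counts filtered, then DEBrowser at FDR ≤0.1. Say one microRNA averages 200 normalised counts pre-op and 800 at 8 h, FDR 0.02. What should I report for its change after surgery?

With so little RNA in plasma vesicles, I'd first consider whether library preparation could manufacture this difference. Ligation and PCR favour some microRNAs considerably, but you are comparing the same sequence across time, so that bias largely cancels. To explain your result, it would have to shift fourfold specifically in the 8 h samples, which is unlikely with QC'd libraries in mixed batches. Low-input sampling noise mostly affects counts near your filter, and would tend to weaken significance rather than produce a consistent rise from 200 to 800.

Surgery can also change the mix of vesicles and co-isolated particles, and normalised counts measure abundance against that background. For normalisation alone to create this rise, most other microRNAs would have to fall about fourfold together. Nothing here suggests that, though it is a reason to describe the change as relative abundance rather than copies per millilitre.

Report an approximately fourfold increase in the microRNA's normalised abundance in the plasma vesicle fraction at 8 h versus pre-op (log2 fold change about 2, FDR 0.02), which passes your 0.1 threshold. Use DEBrowser's fitted fold change in the table, as it may differ slightly from the ratio of the means.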